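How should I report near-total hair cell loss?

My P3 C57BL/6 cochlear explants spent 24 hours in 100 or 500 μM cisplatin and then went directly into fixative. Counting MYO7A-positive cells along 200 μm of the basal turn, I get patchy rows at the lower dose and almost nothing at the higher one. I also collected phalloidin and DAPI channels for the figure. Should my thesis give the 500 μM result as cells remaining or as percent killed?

Open your other two channels before reporting either. At 500 μM, MYO7A can become almost invisible while nearly every hair cell stays in place, most likely because the drug stalls protein synthesis. Your conclusion could be backwards.

Recount all groups, accepting any cell whose actin bundle or cuticular plate lies over an unfragmented nucleus, even if its MYO7A looks blank. Give that number per 100 μm, with brightness as a separate measurement. For confirmation, move a new set of treated explants into plain medium for a day. Expect the labeling to come back almost completely.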